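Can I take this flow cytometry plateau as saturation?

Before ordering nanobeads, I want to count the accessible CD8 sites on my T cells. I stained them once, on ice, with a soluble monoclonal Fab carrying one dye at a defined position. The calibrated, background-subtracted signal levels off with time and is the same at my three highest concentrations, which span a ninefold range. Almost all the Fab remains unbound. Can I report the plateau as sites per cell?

Plateaus appear when either accessible sites or usable reagent run out. With antibody-coated nanobeads, a minority of good binders may run out first, so the plateau rises with dose and finding capacity takes repeated rounds of fresh beads.

Your Fab molecules are essentially identical, and nine times as much gives the same signal. That means the sites are full, and one incubation is enough. Report the calibrated plateau as accessible CD8 sites per cell, counting one site per bound Fab, with the spread across your replicates.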